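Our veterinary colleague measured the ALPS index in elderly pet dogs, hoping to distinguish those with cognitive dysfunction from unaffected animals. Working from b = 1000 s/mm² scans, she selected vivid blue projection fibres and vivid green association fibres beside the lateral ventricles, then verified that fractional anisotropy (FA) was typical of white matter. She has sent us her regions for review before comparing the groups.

These regions need another pass. Vivid colour establishes only which way most fibres run, and FA is a poor guide to the remainder. Any running left to right will raise the index.

In a simple model, measured ALPS = true ALPS + f × (r − true ALPS), where f is the crossing fraction in both regions and r is those fibres' axial-to-radial diffusivity ratio. Taking f = 0.05 and r = 4 turns 1.20 into 1.34. Unequal crossing between groups could thus create or conceal a difference.

She should map λ2/λ3, the second eigenvalue divided by the third, and black out colour FA wherever it tops 1.8. That threshold is not established for dogs, so she should first verify that it removes known crossings while leaving coherent tracts, then hold it constant. Using coded scans, she should redraw both regions in each hemisphere, clear of black voxels and lesions.

Both sets of results belong in her report, because masking itself favours lower values and may sacrifice perivascular signal. Neither demonstrates glymphatic failure.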